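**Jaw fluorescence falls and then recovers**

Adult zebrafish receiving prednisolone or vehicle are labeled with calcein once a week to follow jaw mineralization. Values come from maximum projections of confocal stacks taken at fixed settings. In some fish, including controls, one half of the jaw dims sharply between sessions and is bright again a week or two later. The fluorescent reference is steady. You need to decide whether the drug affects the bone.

**Likely cause:** The projections include breeding tubercles, epidermal spikes whose dead cap cells admit calcein through leaky membranes. A patch can lose its caps and fluorescence in a day, then need 7–14 days to stain again. Because this contribution keeps changing, subtracting background or a prestaining image will not remove it.

**Remedy:** Return to the raw stacks and separate the tissues by depth.

1. View each stack in cross section. Tubercles are hollow cones at the surface, and the dentary lies deeper. Do not judge by brightness.
2. Draw the skin boundary afresh in every stack, since thickness varies. In future sessions, add a reflection channel to show the surface.
3. Remove the epidermis, and only then project.
4. Measure a region fixed by bony landmarks, preferably away from tubercles, which may shade it.

**Confirmation:** Plot bone and tubercle intensities separately alongside spawning dates. If they still move together, suspect remaining contamination. The size of the bias is not established, so compare masked with unmasked values and validate against histology.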